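In AB-strain zebrafish larvae soaked in 5 mM sodium valproate at 6–7 days post-fertilization, whole-body drug levels rise for the first hour but are about two-thirds lower by 18 hours. They are only a few percent of the bath concentration at 1 hour, and under 1% overnight. Assuming a steady climb to a plateau therefore misjudges which soak gives the higher level at testing. Results differ between labs, so check this in your own setup, even at this dose.

One possible explanation for the fall is that larvae metabolize the drug. Another is that toxicity or drifting bath pH reduces uptake or retention.

The pattern depends on the compound. Valproate uptake at 1 hour is low across 0.1–10 mM baths. Pteryxin, a neutral, fat-soluble compound, reaches about half of a 20 µM bath concentration at 1 hour and is only about a fifth lower at 18 hours. Between 5 and 60 minutes, longer soaks do give higher levels with both 5 mM valproate and 20 µM pteryxin. And if you only need to know whether a fixed protocol changes behavior compared with solvent alone, bath concentration and time describe the dose well enough.

When internal exposure matters, test drug effects at both 1 and 18 hours, and measure levels at the same times. Both compounds reduce seizure-like movement at either time, but 20 µM pteryxin works slightly better overnight despite its lower level. Include drug-only controls, since overnight valproate and 20 µM pteryxin each also reduce normal movement.

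A large overnight fall isn't established for other valproate doses, strains, media or ages, or for other drugs. Check these too, particularly for overnight or longer soaks.

To check, measure three pools of six larvae after each soak, 1 and 18 hours, harvesting all at the same age. A workable recipe is to soak at 28.5 °C in the dark, rinse for 15 seconds in 1% bovine serum albumin, then wash thoroughly and identically. Quantify by liquid chromatography–tandem mass spectrometry, calibrated in larval extract. Include larvae dipped and immediately washed to reveal surface carryover, and record final bath concentration, pH and larval health.

If carryover is substantial, improve the wash and repeat. If the bath drifts or larvae are unwell, buffer or renew the bath, or lower the dose, and repeat. Otherwise, if levels hold or rise, keep your usual soak and use your own figures. If they fall, use the shorter soak for a higher level at testing, or measure levels at each assay time.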